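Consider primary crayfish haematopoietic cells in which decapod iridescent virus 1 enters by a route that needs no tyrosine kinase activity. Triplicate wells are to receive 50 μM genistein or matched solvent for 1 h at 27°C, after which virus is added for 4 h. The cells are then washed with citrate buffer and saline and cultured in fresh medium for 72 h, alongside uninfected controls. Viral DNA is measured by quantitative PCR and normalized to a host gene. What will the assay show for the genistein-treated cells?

Genistein is a reversible tyrosine kinase inhibitor, used to block uptake routes that depend on phosphorylation, such as caveolar endocytosis. The citrate wash removes or inactivates virus remaining at the surface, so viral DNA at 72 h reflects the virus that entered and then replicated. Here entry needs no tyrosine kinase, and treated and control cells take up the same amount.

Could genistein lower the yield anyway by harming the cells? It would have to leave lasting damage, and 50 μM for about five hours is an ordinary, usually well tolerated exposure, followed by three days without drug. Moreover, viral DNA is expressed relative to a host gene, so a modest loss of cells reduces both signals and largely cancels. Toxicity is therefore unlikely to imitate an entry block.

The genistein-treated cells will show about the same normalized viral DNA as the solvent controls, a relative value near 1 within the scatter of the triplicates. Both infected groups will give a strong signal, and the uninfected wells no specific viral amplification.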